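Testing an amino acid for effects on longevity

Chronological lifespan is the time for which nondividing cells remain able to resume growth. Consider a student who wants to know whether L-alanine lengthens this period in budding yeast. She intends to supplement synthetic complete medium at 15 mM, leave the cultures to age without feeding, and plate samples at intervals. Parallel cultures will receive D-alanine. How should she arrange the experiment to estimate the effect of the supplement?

A comparison of two isomers measures how much better one performs than the other. Writing L, D and U for the mean lifespans of the two supplemented groups and an untreated group gives:

L − D = (L − U) − (D − U)

The stereospecific advantage, L − D, thus equals the total benefit, L − U, only when the control's own effect, D − U, is zero. A design without untreated cultures simply assumes this.

Serine shows that the assumption can fail. In strain BY4741 in synthetic complete medium with 2% glucose, D-serine leaves lifespan unchanged at 5 mM but extends it at 10–30 mM by an unknown mechanism. At those higher doses, a D-serine baseline understates what L-serine achieves. Yet D-serine cannot replace L-serine as a nutrient, and at 10 mM it does not alter medium pH, so neither property establishes that a control is inert. Whether D-alanine behaves similarly is something the student must check.

First, she prepares triplicate cultures with no supplement, 15 mM L-alanine, 15 mM D-alanine and 15 mM sorbitol. It is worth including both isomers at 5 mM too, since a control can be inactive at one dose and active at another.

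Second, she makes all additions at inoculation, ages the cultures as one batch, and estimates mean lifespans with confidence intervals.

Third, she compares D-alanine with the untreated group. Agreement makes it a usable negative control at that dose. A departure shared by equimolar sorbitol points toward osmolarity, whereas one that sorbitol lacks points toward activity of D-alanine itself.

Finally, she reports all three differences in the equation. Her question was whether L-alanine lengthens life, so she bases her conclusion on L − U.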